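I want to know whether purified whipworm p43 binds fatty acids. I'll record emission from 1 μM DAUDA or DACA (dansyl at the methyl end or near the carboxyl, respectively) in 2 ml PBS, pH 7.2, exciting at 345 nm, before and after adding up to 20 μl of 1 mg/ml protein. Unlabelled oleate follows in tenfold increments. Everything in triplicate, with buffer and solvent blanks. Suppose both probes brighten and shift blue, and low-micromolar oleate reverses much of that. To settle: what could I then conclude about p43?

If this result were to mislead you despite clean blanks, the likeliest hidden step would be the assumption that the probe binds through its fatty acid. Dansyl brightens and shifts blue in almost any apolar pocket, so p43 could be holding the tag alone. But oleate has no dansyl group, and it reverses the signal at concentrations comparable to the probe's. A tag-only explanation would need oleate to bind and dislodge the tag anyway, which would still mean that p43 binds a fatty acid. Responses with the label at opposite ends of the chain add support. Dansylglycine would be a cheap check, but your conclusion doesn't hinge on it.

Could oleate instead pull the probe into aggregates without touching the protein? That becomes a concern at the top of a tenfold series, but aggregates should be scarce at low micromolar levels. A probe inside them would also tend to stay bright and blue-shifted, whereas you would be seeing a return towards its emission in water.

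The blanks also can't tell which protein in the preparation is responsible. Your largest addition gives about 10 μg/ml, or roughly 0.23 μM p43. A contaminant at a few percent would supply only around ten nanomolar protein against 1 μM probe. A substantial signal from that source is unlikely if the preparation is clean on a gel.

You could therefore conclude that p43 binds fatty acids in vitro, holding the probes in an apolar environment, with oleate most likely competing for the same or an overlapping site. The displacement suggests an apparent affinity roughly in the micromolar range or tighter. A dissociation constant and stoichiometry would need finer titrations, and the experiment wouldn't identify which lipids p43 carries in the worm or its host.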